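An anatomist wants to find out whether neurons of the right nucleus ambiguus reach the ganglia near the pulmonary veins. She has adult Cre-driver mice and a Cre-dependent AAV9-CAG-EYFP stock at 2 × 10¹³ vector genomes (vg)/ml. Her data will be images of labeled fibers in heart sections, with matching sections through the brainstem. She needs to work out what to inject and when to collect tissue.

The design follows from what must happen for a fiber to appear in an image.

1. Reporter must be made in the cell body and fill the axon as far as the heart. This sets perfusion at three to four weeks.

2. The mouse must stay well that long. Concentrated virus seems suited to long axons, but AAV in the ventrolateral medulla has been reported to cause sudden toxicity at two to three weeks. Tolerance over the whole interval therefore limits the dose, and early recovery cannot establish it.

3. Signal can be amplified after fixation, so the dose can be small. Add 2 µl of stock to 18 µl of cold sterile PBS to obtain 2 × 10¹² vg/ml. This tenfold dilution is the most important step.

4. Cardiac neurons are scattered along the nucleus, so distribute the virus. Inject 50 nl at three right-sided positions about 300 µm apart rostrocaudally, pausing five minutes before each withdrawal.

5. One nanoliter is 10⁻⁶ ml, so vg = titer (vg/ml) × volume (nl) × 10⁻⁶. Each site receives 1 × 10⁸ vg, for a total of 3 × 10⁸.

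6. These amounts rest on practical experience, without a dose-response curve, and preparations may differ. Pilot each lot to the final day, following weight, breathing and activity daily under humane endpoints fixed in advance. Lower the dose after any late decline.

7. Faint fibers must stand out from heart tissue. Immunostain for EYFP, identify ganglia with PGP9.5, and suppress autofluorescence with 0.1% Sudan Black. Optimize these before considering more virus.

8. Finally, the fibers must have the intended source. Look for reporter in ChAT-positive ambiguus neurons, and require none in Cre-negative mice or in the dorsal motor nucleus of the vagus, which also supplies the heart. If no projection appears, use Chat-Cre mice as a positive control.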